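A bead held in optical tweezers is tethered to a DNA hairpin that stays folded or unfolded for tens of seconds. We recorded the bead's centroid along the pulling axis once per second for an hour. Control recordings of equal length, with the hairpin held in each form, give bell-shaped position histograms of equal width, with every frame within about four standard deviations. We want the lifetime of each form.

Near equilibrium, the bead's energy is ½k(x−μ)², where k is the effective stiffness and μ depends on the hairpin's form. Boltzmann weighting therefore gives Gaussian positions with variance σ² = k_BT/k. Each frame contributes log-odds of [(x−μ₁)²−(x−μ₂)²]/(2σ²) for form two.

This expression grows without limit, so in tracks containing outliers, one wild frame forces a false switch and Student's t emissions are needed. Here, the controls show no such tails. Fit an ordinary two-state Gaussian hidden Markov model by Baum-Welch, and estimate each lifetime as Δt/(1−a), where a is that state's probability of persisting.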